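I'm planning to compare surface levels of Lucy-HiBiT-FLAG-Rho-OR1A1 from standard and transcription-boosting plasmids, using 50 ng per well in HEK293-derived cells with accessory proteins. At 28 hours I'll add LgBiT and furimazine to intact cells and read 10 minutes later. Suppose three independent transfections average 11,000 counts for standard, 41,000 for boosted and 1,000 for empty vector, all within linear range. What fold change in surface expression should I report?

LgBiT does not cross intact membranes, so it forms an active luciferase only with HiBiT exposed outside the cell. Within the linear range, luminescence above background is therefore proportional to the amount of tagged receptor at the surface.

An N-terminal tag could affect odorant signalling, but this readout does not require the receptor to signal. Both plasmids also encode the same tagged protein, so any effect of the tag is shared and does not undermine your comparison of surface levels.

Subtracting the empty-vector background gives 40,000 counts for the boosted plasmid and 10,000 for the standard one. You should report a 4.0-fold increase in surface expression of tagged OR1A1. The uncorrected ratio, about 3.7, slightly understates it because background makes up more of the smaller signal. For the error estimate, calculate the background-subtracted ratio within each transfection and show those three values with their spread.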